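A 220-Hz tone pulsing smoothly 40 times a second also contains 180 and 260 Hz. In scalp recordings, some healthy listeners respond detectably only at a side frequency, for uncertain reasons. Testing 220 Hz alone counts them as nonresponders.

Protein searches customarily allow two uncut sites per peptide. Rapid bacterial digests can contain mostly longer pieces, which are then never scored. In each case, a criterion fitted to familiar examples hides a whole category.

**Exercise**

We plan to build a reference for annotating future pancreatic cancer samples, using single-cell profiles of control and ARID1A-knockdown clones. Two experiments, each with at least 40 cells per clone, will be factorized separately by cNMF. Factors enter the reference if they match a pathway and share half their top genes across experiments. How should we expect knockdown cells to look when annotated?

**Solution**

Entry depends on a stable gene list, so any response without one will be missed. Pathway matching is our central frequency, and the reference, like the peptide search, cannot score what it omits. Knockdown cells may therefore look more uniform, and more like controls, than they are.

In some pancreatic lines, knockdown yields an unenriched, loosely coexpressed factor that appears to mark variability itself, possibly because cells derepress different genes. It can recur with another gene list. Before excluding it, permute each gene across cells and refit 30 times. Ask whether its heaviest users are less alike than those of null factors, and whether its usage follows clone dispersion more closely. If both hold at matched depth and within the knockdown arm, and ATAC peak entropy agrees, enter it as a variability axis with no shared state.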